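Anyone measuring algal sugars would assume that concentrating the culture medium makes them easier to find. Yet I read that enzymes used to detect one such polymer, a mannan, can give nothing in the concentrate until it is further purified. Other retained polymers possibly inhibit them.

My other reading concerned vaccines. The preservative thimerosal weakens the signal in an antibody assay, perhaps by harming proteins on the plate. Because weak signal there means more antigen, potency can be overstated. In both cases, a change in the detector's performance passes for information about the target.

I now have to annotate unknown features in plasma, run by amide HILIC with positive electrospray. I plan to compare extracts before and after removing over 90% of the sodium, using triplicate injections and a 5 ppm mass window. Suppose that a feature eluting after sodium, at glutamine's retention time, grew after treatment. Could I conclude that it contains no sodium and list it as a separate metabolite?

My test also assumes that detection works equally well in two different mixtures. Sodium is my counterpart to the polymers and the preservative, and the ion source is what it impairs. The untreated feature may therefore read low, and I could invent a metabolite from an adduct. The match is incomplete, since sodium also helps to build the ion, so the analogy cannot give me the net direction.

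That has to come from plasma itself, where desalting can increase the [M+2Na−H]⁺ areas of polar amino acids eluting after sodium. Suppression probably limits them more than sodium supply does. Only the earliest, least polar ones are known to decrease. So growth would not exclude an adduct. I will look for a co-eluting protonated ion 43.964 lower in m/z, then infuse labelled glutamine after the column with each extract, to see whether its adduct also gains at that time.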